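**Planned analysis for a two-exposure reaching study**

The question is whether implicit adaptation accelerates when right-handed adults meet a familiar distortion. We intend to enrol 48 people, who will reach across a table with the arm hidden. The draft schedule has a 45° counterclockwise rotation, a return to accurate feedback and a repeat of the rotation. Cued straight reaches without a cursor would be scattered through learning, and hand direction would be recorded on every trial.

The obvious analysis would fit a curve to the scattered straight reaches and call a faster second rise implicit savings. We will not use it. In adult reaching, these probes can gain early even when the eventual aftereffect declines. That gain has only marginal, retrospective support, and it could reflect retained aiming, residual adaptation or another implicit process. We will amend the study as follows.

1. **Allocation.** We will randomise 24 people to two exposures and 24 to a single exposure preceded by matched accurate-feedback practice. This control is essential because washout feedback itself suppresses adaptation, and extended accurate practice weakens even a first exposure.

2. **Baseline.** Each cycle will contain one reach to each of four targets. Ten no-feedback cycles will precede ten accurate-feedback cycles.

3. **Exposure.** For 100 cycles, the cursor will be clamped 15° off target. Participants will be told to ignore it and reach straight, which removes switching between instructions.

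4. **Aftereffect.** Ten no-feedback cycles will follow every exposure. These reveal decreases that probes can miss, while the clamp trials supply the early learning rate.

5. **Washout and repeat.** Over 60 cycles, we will reverse the clamp until median hand direction remains within 5° of the target for six cycles, then provide at least 30 accurate cycles. Steps 3 and 4 will be repeated with matched pauses.

6. **Carryover.** Hand angles that remain elevated or rebound after breaks late in washout will be reported as residual adaptation, which can imitate savings.

7. **Outcomes.** We will average baseline-corrected hand angle over clamp cycles 3–7, the last ten clamp cycles and the first aftereffect cycle, then calculate paired differences. We expect the second aftereffect to fall by about 3–5°.

Our conclusion about acceleration will rest on cycles 3–7, comparing the second exposure with the controls' first and reporting the difference with its 95% confidence interval.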